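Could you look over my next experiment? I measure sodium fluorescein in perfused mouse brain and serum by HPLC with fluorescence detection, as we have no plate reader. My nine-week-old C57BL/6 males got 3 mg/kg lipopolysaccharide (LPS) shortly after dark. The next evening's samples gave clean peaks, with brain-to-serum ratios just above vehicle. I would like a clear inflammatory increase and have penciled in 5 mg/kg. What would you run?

I would lower the dose and give it twice. At 5 mg/kg you may gain some leak but lose mice, and an intermediate dose may not help. That difficulty lies in the animal, so it applies equally with HPLC. Inject 2 mg/kg intraperitoneally an hour into darkness, do so again the following night, and give your tracer 24 hours afterward. Expect reproducible leak, with deaths being rare. Not every lab sees this effect, so try a handful of mice alongside vehicle controls, checking survival and ratios before committing the rest.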